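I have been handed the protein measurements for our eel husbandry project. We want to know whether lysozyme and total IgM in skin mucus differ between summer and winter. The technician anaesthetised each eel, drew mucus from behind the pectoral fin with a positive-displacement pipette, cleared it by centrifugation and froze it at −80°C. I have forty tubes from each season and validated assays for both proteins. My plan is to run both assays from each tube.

Is one sample per eel good enough for two different proteins? I would hesitate if the mucus had been blotted off the skin. Absorbents can hold back particular proteins, so a material that releases an antibody well may keep much of something else. Using it on every animal would still leave that protein understated. In that case I would split some mucus, pass it through candidate materials, and compare each with an untreated portion before choosing a collector for each target.

But these samples were drawn up by pipette. They never touched a wipe, swab or pad, so there is no absorbent recovery to measure. They already are what the control in such a test would be.

I will go ahead as planned. I will thaw the tubes on ice, mix them, and run both assays in duplicate, spreading summer and winter samples across the plates. Then I will read concentrations from the standard curves, multiply by the dilution factors, and report the seasonal difference for each protein with its confidence interval.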